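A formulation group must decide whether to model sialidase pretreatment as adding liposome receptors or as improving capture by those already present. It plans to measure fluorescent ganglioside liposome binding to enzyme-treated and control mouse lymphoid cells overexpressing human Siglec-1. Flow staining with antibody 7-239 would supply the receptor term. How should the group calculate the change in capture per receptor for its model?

Take the receptor term from clone 7D2. The reason follows from what each signal contains.

After background subtraction, antibody fluorescence is F = k × N × a, where N is surface receptor number, a is the fraction carrying antibody, and k is a brightness constant. Liposome fluorescence is L = c × N × b, where b is capture per receptor and c is another constant.

Let R denote a treated value divided by its control. The constants cancel, leaving R(F) = R(N) × R(a) and R(L) = R(N) × R(b). Therefore:

R(L) / R(F) = R(b) / R(a).

The quotient gives the desired R(b) only if treatment leaves the labelled fraction unchanged. For 7-239 on these cells, that condition fails. Surface sialic acids hinder it, and digestion raises both its staining and liposome binding. With R(a) above one, the model would credit improved capture to extra receptors. Staining with 7D2 rises only slightly, making it the better divisor.

Obtain the inputs in five steps.

1. Wash the cells three times in PBS.
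2. Shake one portion at 700 rpm for 1 hour at 37 °C with 0.4 U/ml Clostridium perfringens neuraminidase, and a matched portion with PBS only.
3. Verify that the enzyme has reduced binding of the lectin MAL-II.
4. Stain aliquots of both portions with 7D2 for 30 minutes at 4 °C. Use other tubes for liposome binding and for any 7-239 staining.
5. Subtract backgrounds and calculate R(L) / R(7D2).

The result is approximate. If the small 7D2 increase is entirely added receptor, the quotient equals R(b). If it is entirely easier labelling, R(L) itself equals R(b). Enter the 7D2-normalized value in the model, and run the unnormalized value alongside it as the upper estimate.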